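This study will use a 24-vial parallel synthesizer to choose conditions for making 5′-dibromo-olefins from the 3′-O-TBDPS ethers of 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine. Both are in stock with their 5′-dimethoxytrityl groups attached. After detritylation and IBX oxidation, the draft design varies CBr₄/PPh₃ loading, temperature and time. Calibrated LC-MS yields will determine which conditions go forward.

The primary comparison will be N3-benzoylated against unprotected base. Without protection, both uridines can form a polar product that forcing does not rescue, so the draft might merely rank failures.

Before detritylation, we will treat part of each stock with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8) in pyridine for 3–4 hours at room temperature. Conditions will be ranked within the protected group, against a benchmark of roughly 50% across oxidation and olefination. Polar peaks will be recorded as unidentified, since reaction between uracil and aldehyde remains a hypothesis.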